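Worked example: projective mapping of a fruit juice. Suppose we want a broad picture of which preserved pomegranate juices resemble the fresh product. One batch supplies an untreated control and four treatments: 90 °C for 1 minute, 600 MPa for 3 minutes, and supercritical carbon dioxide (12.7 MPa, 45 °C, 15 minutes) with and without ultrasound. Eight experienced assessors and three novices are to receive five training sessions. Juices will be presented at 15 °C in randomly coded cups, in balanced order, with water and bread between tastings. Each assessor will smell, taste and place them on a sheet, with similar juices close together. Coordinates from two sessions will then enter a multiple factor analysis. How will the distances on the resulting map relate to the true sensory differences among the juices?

Each assessor turns perceived differences into distances, using whichever features seem most important. Multiple factor analysis weights the sheets so that none dominates, then extracts the structure they share. Differences that many assessors notice reinforce one another, while haphazard placements tend to cancel.

Could inconsistent judging by only eleven people create the pattern? It can shuffle juices that taste nearly alike, but to misplace a clearly different juice, many assessors would have to err in the same way. With a mostly experienced, trained panel, only five samples, blind coding, balanced order and two sessions, that is unlikely. Some shuffling among close neighbours does little harm to a broad picture.

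The distances will therefore approximately reflect the relative sensory differences. Treatments lying near the untreated control in both sessions are the most like fresh juice, and those consistently far away are the most altered. The map has no absolute scale, so twice the distance does not mean twice the difference, but its main groupings answer the question we asked.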